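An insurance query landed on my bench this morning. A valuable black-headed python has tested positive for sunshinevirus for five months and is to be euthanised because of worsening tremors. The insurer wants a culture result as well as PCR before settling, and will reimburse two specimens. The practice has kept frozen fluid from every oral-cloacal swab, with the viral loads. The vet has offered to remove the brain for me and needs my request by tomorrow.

Her offer sounds logical, but in chronically infected carpet pythons, diseased brain tends to give negative cultures while shedding carries on. My best chance lies in having many dates to choose from. I will request whichever stored swab had the most virus by qPCR, spin it, filter it at 0.45 µm and put it on viper heart cells. Combined liver and kidney will be specimen two, and the brain can go to histology. I am borrowing sparse evidence from another species, so I will freeze spare tissues to try if both fail.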